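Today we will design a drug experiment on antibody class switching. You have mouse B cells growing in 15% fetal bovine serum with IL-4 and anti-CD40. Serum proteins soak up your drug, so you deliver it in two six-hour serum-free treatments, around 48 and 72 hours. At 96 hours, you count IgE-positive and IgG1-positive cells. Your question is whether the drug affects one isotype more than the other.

Most people would keep the stimuli and 2-mercaptoethanol present, see normal IgG1, and trust the medium. But serum also carries glucocorticoids, and although we call them immunosuppressive, they act directly on B cells to favor IgE. Those twelve hours lower IgE while barely touching IgG1. You have skewed the isotypes before adding any drug.

The remedy is to supply corticosterone or dexamethasone during each treatment, starting at 100 ng/mL. Neither adds protein, whereas B-27 supplies albumin along with its corticosterone. Keep IL-4 at 5 ng/mL and anti-CD40 at 0.5 µg/mL, after two days at double those levels. When each treatment ends, wash the cells and give back their serum.

How do you settle the dose? Share each animal's cells among constant serum, withdrawal alone, and withdrawal with several steroid concentrations. Give them all the same washes and solvent. At harvest, clear receptor-bound IgE with 0.1% trypsin for a minute, stop with cold serum, fix, and stain inside the cells for both isotypes.

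Now take your IgE percentages. Supplemented minus unsupplemented goes on top, and constant serum minus unsupplemented goes underneath. Aim for a ratio of one. You can overshoot, and dexamethasone can also nudge up IgG1 and plasmablast-like gene expression.

Next, test the explanation. Nontoxic pulses of the receptor blocker mifepristone in complete medium should lower IgE and spare IgG1, while dexamethasone should selectively increase epsilon germline transcripts.

Finally, run drug and vehicle with equal steroid. Include wells without steroid if you want to know whether the drug blocks its contribution.

Remember that this applies to mouse cultures, and may not hold for human cells or living animals. Charcoal stripping or a new serum lot might shift IgE similarly, but that is untested, so check either alongside your current serum.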